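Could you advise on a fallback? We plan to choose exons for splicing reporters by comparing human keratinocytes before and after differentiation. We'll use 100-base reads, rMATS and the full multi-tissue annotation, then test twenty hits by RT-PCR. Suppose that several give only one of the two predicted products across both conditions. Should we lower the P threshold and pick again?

Your shortlist would come from a catalogue that includes things your cells lack. Such entries can earn excellent scores, probably on signal borrowed from real ones, because the score concerns change and takes existence for granted.

A missing product could therefore belong to an isoform from some other tissue. Picking again by P value could leave you cloning reporters for choices that keratinocytes never make.

Select on structure instead. Unexpressed isoforms give rMATS extra templates, adding both real and false hits, and stricter thresholds leave some false ones behind. Pool the two conditions and verify each path, using keratinocyte long reads or split reads across the skipping junction and both inclusion junctions. Don't rely on summed inclusion counts, which can conceal an empty junction. This should improve the shortlist, but it is unvalidated, so still require both RT-PCR products before cloning.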